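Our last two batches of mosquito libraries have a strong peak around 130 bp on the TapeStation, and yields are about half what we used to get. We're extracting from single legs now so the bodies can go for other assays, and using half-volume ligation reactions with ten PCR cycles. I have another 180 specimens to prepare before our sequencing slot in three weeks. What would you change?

I'd dilute the adapter first. A peak around 130 bp is almost certainly adapter dimer: a leg gives far less DNA than a body, so the excess adapter ligates to itself and competes with your library in the PCR. Halving the reaction volume doesn't correct that ratio.

Measure a few extracts with a high-sensitivity Qubit assay and follow your kit's dilution for that input, often 1:10 to 1:25 for a few nanograms or less. Before committing more specimens, pool some spare leg extracts and test your current adapter concentration, 1:10 and 1:25, each at 10 and 13 cycles. Include a blank and an old, good extract at your previous input and settings. Choose the condition giving enough library with little dimer in the fewest cycles, since extra cycling alone amplifies the dimer too. Make dilutions fresh, and add adapter separately from the ligation mix, because premixing encourages dimers.

If the dimer goes but yield stays low, look at extraction. Grind the legs thoroughly, digest overnight with proteinase K and elute in 15 to 20 µl. If the old extract also fails, suspect the cleanup or reagents. Check that bead volumes were scaled to the half reactions, then try fresh adapter and ligase. Your fallback is two or three legs per specimen, or a tagmentation kit, which avoids adapter ligation altogether. Check its delivery time now.

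The two existing batches are probably recoverable if there is a library peak above the dimer. Give them another 0.8x bead cleanup, bringing them to 50 µl first for accurate pipetting. Weak libraries with distinct indexes can be pooled before cleaning to limit losses. Aim for under about 0.5% dimer in the final pool, since it clusters very efficiently.

I'd spend three days on the pilot, run one batch of 24, then finish the rest by the end of week two, leaving the last week for repeats.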